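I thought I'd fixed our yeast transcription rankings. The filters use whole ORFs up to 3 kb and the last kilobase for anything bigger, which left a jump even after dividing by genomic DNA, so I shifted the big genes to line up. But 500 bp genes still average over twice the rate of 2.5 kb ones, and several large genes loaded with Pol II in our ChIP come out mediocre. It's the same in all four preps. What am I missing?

You most likely have a continuous length bias, and the shift hid its most visible symptom. Run-on label tends to be weighted toward 3′ ends, possibly because polymerases move downstream during labeling, so short ORFs and last-kilobase probes read high relative to long whole-ORF probes. Genomic DNA can't correct that. Aligning the big genes with the 3 kb ones would then drag them down to the most underestimated group. ChIP has no run-on step, so use it to decide how much trend to keep, assuming its own slope is real.

1. Undo the shift, and check that you haven't divided by length as well as genomic DNA, which would penalize long probes twice.
2. Average ChIP over the probe coordinates. Convert both datasets to log2 z-scores over shared genes, omitting near-background spots and saving the run-on log2 mean and SD.
3. Fit lowess against ORF length for each assay, separately for each probe class, starting with a 20% span. A run-on curve that falls faster than ChIP and rebounds at 3 kb points to an artifact, since biology wouldn't jump there.
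4. Take the bias at each length as the run-on curve minus the ChIP curve. Rerank by corrected log2 rate = (run-on z − bias) × SD + mean.
5. Check that the trend now follows ChIP, the step disappears and the large genes recover, using genes withheld from the fit or independent NET-seq data.

If your ChIP covers only a few genes, use published Rpb3 data from matching growth conditions. You can also fit run-on against length alone, but that erases any real tendency of short genes to be more active, so report the uncorrected ranks alongside. A fifth prep won't help, because the bias would repeat.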